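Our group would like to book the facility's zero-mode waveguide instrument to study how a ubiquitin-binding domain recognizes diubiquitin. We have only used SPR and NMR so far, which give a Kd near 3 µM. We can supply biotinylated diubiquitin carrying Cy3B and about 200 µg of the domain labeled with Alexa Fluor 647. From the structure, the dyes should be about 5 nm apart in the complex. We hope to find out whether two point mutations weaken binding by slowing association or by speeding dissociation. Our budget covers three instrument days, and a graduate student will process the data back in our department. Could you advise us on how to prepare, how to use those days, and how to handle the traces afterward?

This suits waveguides well, but check the timescale first. With a 3 µM Kd and an on-rate of 1 to 100 per µM per second, binding lasts roughly 300 to 3 ms, and mutants may be faster. Events should span at least five frames, so compare your NMR exchange estimates with the instrument's frame time. If they are too brief, use NMR relaxation dispersion or lineshape analysis.

Beforehand, label both mutants, remove free dye, measure labeling efficiency and confirm affinity by SPR. Your 200 µg is ample for wild type, and 5 nm should give strong FRET.

1. On day one, titrate diubiquitin from about 100 pM until roughly a third of wells are occupied. Try 1 µM wild type at 10 ms per frame with oxygen scavenger and Trolox, including donor-only and no-diubiquitin controls.
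2. On day two, record wild type at about 0.3, 1 and 3 µM, background permitting, and check a second laser power.
3. On day three, titrate both mutants and repeat one wild-type condition.

The student should keep traces with single-step donor bleaching, correct background and leakage, and, if acceptor baselines are flat, fit a two-state hidden Markov model, allowing for missed events. Protein stuck to the well can fake binding by raising the acceptor (A) without lowering the donor (D). If you see this, exclude donor blinks and bleaching and instead threshold A × (D − D0)² per trace, where D0 is that molecule's unbound donor intensity. Check that events show opposing steps in the two channels.

The off-rate is the inverse mean bound time. The on-rate is the slope of inverse mean unbound time against labeled concentration. Analyze some traces on the first evening, while settings can still change.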